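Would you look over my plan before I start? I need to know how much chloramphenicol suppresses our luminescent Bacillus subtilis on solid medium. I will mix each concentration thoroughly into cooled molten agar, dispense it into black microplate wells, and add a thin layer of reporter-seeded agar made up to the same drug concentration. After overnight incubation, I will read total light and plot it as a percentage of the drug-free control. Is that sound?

Reading total light from an agar overlay has a weakness when the antibiotic must spread from a colony: cells at the wall may escape and glow enough to mask inhibition. Screens of live producers therefore call for reporter in broth, with only background signals at 24 to 48 hours counted, to limit false hits from competition.

Your drug is premixed at equal concentration in both layers. Cells at the edge receive the same dose as those in the center, and no second organism is present. Keep the agar and your graded readout.

Prepare a twofold series in triplicate, holding solvent concentration, agar volume and inoculum constant. Add the cells only once the top agar has cooled to about 45°C. Include drug-free controls and reporter-free blanks, incubate humidified, and read every well at the same time point.

Calculate 100 × (well − blank mean)/(control mean − blank mean) and plot it against log concentration. Because light reflects metabolism as well as cell number, confirm on an ordinary plate that your chosen dose prevents visible growth.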